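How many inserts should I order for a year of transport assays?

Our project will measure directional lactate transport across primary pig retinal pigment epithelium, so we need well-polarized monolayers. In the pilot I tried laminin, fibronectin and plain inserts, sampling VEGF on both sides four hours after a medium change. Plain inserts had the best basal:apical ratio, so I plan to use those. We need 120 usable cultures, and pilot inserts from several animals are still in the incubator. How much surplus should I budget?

Best answer: Your surplus depends on the surface's success rate, and the pilot has not yet identified the right surface. A four-hour VEGF ratio can flatter plain inserts, since correctly polarized cells on coatings may show no basal excess or even an apical one. Before committing a year's work, redo the choice using BEST1, which belongs in the basolateral membrane.

1. Take pilot cultures at about day 28, with serum matched. Morphology continues to change after resistance levels off.
2. Log each resistance value. Pig cultures often average roughly 100–260 Ω·cm² and scatter widely, so a pass mark of 200 would discard ordinary inserts and inflate your order.
3. Fix for 30 minutes in 4% paraformaldehyde, and set aside a piece for ZO-1 and actin.
4. Move the rest through 10% and 20% sucrose for 30 minutes each, then 30% overnight at 4 °C. Embed it and cut 10 µm frozen cross-sections.
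5. Stain BEST1 and nuclei, and photograph at about 63×.
6. Work out (basolateral summed fluorescence/signal area) ÷ (apical summed fluorescence/signal area). Correctly polarized cells score above one.
7. Rank surfaces on the mean across animals. If animal variation swallows the differences, call a tie and pick by resistance, epithelial appearance and culture success.
8. Check the reserved pieces for unbroken junctions, circumferential actin and few mesenchymal cells.

Now divide 120 by the fraction of seeded inserts that become usable on the chosen surface. If that fraction were three quarters, you would need 160, plus extras for staining and for uncertainty in a small pilot. Do not count an insert as failed because of its VEGF ratio alone.

For supporting secretion data, collect for about 24 hours and correct for chamber volumes. Longer collection has not been proven to eliminate coating effects, so base the purchase on the staining.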